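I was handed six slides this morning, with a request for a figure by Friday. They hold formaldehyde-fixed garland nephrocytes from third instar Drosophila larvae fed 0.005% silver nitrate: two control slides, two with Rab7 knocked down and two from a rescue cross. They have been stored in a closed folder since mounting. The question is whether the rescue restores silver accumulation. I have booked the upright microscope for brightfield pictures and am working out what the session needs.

A quick set of photographs could make a successful rescue look like a failure, because unexposed silver inclusions may be barely visible yellow specks. Keeping the slides dark does nothing to help that. I need to brown them permanently with UV. I'll find each cluster by transmitted light, give it 10 seconds from the warmed mercury lamp through the DAPI filter, and only then take its brightfield picture. All three genotypes get identical illumination, however empty they look, since exposure itself affects colour. That timing isn't a proven optimum, so I'll first see whether a spare control cluster darkens further.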